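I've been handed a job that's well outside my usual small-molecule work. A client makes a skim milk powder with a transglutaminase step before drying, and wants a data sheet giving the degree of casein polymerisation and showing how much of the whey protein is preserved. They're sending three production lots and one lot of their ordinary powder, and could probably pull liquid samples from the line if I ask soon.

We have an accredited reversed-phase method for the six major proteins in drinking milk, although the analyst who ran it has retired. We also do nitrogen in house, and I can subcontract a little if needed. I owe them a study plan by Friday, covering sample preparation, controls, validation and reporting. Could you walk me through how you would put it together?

I'd measure polymerisation as loss of monomeric casein by your reversed-phase method, but whey preservation by nitrogen soluble at pH 4.6, backed by gels. After transglutaminase, whey peaks can hold steady or grow while the monomers are lost, probably because cross-linked products elute beneath them, so your HPLC alone cannot show preservation.

Ask today for liquid samples before enzyme addition, after treatment and before drying, ideally for each lot. They give you matched baselines and help separate enzyme effects from heating. Supply tubes of denaturing buffer to stop the enzyme, and request separate, rapidly chilled portions for whey.

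Reconstitute powders to 10% solids and hydrate overnight. Treat one portion with the method's denaturing, reducing buffer. Precipitate another at pH 4.6, filter at 0.45 µm and measure filtrate nitrogen, subtracting non-protein nitrogen and multiplying by 6.38. Normalise both to protein by nitrogen. Include the ordinary powder, a reference milk and a laboratory enzyme dose series with an identically heated, enzyme-free control.

Have your new analyst reproduce the milk method first. Then check both assays for linearity, spike recovery, quantification limits and precision, using triplicate preparations on three days. Subcontract non-reducing SDS-PAGE with calibrated densitometry on the lots and dose series. Whey bands fading with dose indicate modification, whatever HPLC shows. Include the filtrates, since nitrogen also counts soluble cross-linked material. Check casein loss on reducing gels, and use them as the main method if HPLC disagrees. Size exclusion is a poor substitute because casein monomers overlap whey proteins.

Report each lot with uncertainty, defining polymerisation as percentage monomer loss, which says nothing about chain length. Give acid-soluble whey per 100 g protein and as a percentage of the starting milk's level, claiming preservation only where the gels agree. State that powder results fall outside your accreditation unless its scope is extended, and agree these definitions in Friday's plan.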